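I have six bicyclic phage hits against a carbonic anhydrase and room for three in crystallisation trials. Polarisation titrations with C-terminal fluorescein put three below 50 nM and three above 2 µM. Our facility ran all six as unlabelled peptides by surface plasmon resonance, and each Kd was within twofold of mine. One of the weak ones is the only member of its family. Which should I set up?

Set up the three tight binders. A weak polarisation result is unresolved when it comes from just one labelled form, because a dye can impair binding even at the end that was fused to phage. Your facility, however, measured every peptide without dye and obtained matching affinities, so fluorescein does not explain the weak results. Rank by the unlabelled values and drop the other three, including the lone family member, which avidity may have carried through selection. You have no need to order a second label position.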